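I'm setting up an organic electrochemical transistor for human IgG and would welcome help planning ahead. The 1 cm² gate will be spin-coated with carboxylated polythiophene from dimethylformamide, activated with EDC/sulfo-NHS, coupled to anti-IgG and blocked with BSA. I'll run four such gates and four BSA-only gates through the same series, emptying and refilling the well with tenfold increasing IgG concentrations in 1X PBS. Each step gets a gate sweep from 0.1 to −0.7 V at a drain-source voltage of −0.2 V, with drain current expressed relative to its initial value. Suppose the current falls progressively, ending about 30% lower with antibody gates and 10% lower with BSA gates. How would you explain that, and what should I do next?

IgG binding can alter the gate's interfacial potential and capacitance, changing channel doping and hence drain current. However, concentration rises together with time, sweep number and solution changes, so other causes of a steady decline need weighing.

Emptying and refilling could shift the current, but both groups receive the same handling. To explain the whole result, it would have to disturb antibody gates three times as much, which is unlikely with the same polymer, activation and blocking. Slow ion uptake, channel ageing and nonspecific adsorption are also largely shared, and the BSA gates put their combined effect, including handling, at about 10%.

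The likeliest reading is therefore an antibody-dependent IgG response of roughly 20 percentage points on top of a 10% background. The next step is to run antibody gates through the identical schedule with PBS alone, with and without refilling, to separate handling from soaking and sweep drift. A non-target protein series would then test selectivity. For calibration, devices should be cycled in PBS until stable, and the antibody-minus-BSA difference plotted against log concentration, with the detection limit set from the scatter of blank exchanges.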